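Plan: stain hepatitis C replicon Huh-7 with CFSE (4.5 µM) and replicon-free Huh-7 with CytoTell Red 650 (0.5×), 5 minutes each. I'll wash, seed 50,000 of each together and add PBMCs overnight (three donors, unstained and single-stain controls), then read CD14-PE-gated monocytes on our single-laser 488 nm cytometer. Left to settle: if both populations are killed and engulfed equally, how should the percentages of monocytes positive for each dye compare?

Equal engulfment gives equal percentages only if both labels are about equally detectable inside a monocyte. Modest differences in toxicity or dye transfer could skew that comparison, but the optics here are a much larger problem. CFSE absorbs maximally near 492 nm and is excited very well by our laser. CytoTell Red 650 absorbs at roughly 630 nm and needs a red laser, so 488 nm will barely excite it. A far-red detector doesn't help if the dye isn't being excited.

A monocyte usually takes up only part of a target cell, so its signal will be weaker still than that of an intact stained Huh-7. Monocytes containing replicon material will be visible, while those containing control material will sit in or near the autofluorescence. The red single-stain control should expose this by looking much like unstained cells, and compensation cannot recover the missing signal.

I need either a cytometer with a 633 or 640 nm laser, or a different design. On this instrument, the simplest option is parallel wells of the same mixture, with CFSE on the replicon cells in one and on the replicon-free cells in the other. With a red laser, I should still swap the dyes to check for label bias.

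As planned, the percentages will not match. CFSE-positive monocytes will be readily detected and red-positive monocytes will be near zero, falsely suggesting selective uptake of replicon cells.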